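In pull-downs comparing full-length and truncated proteins, the truncation may be degraded in the lysate while the beads incubate. Oct4 lacking its first 130 residues appears to be selectively lost this way from Expi293F lysate on DNA-coupled beads, though the size of the loss is not established. Relying on cold and the usual protease inhibitor cocktail could then make a missing protein look like a poor binder, and an input sampled before incubation would not warn you.

For this construct, add MG-132 at 20 µg/mL, which appears to block the loss. A 1:500 dilution of a 10 mg/mL DMSO stock gives that dose. Supplement the dilution and binding buffers to match. The proteasome is a possible cause, but MG-132 also inhibits calpains and cathepsins, so use MG-132 itself rather than a more selective proteasome inhibitor.

Whether other truncations or lysates behave this way is not established, but MG-132 is cheap enough to include by default in long incubations. It is unnecessary when you lyse directly into hot SDS buffer, and the usual cocktail is enough if your proteins survive without MG-132. To measure survival, split each lysate between MG-132 and DMSO, then blot the whole reaction, beads included, for the partner and a shared construct tag at the start and end of binding. If a loss persists with MG-132, first try a shorter incubation or other inhibitors.

The DNA site and the partner's input level also matter. In Oct1-deficient mouse embryonic stem cell extracts, Jade1 is recovered with Oct4 on the dimer-binding MORE element but not on the simple octamer, so use MORE beads for this pair. For comparing Oct4 constructs in Expi293F lysate, one workable protocol is four hours of binding at 4 °C in 100 mM KCl, followed by three washes at the same salt concentration.

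In Expi293F cells, full-length Oct4 lowers co-expressed Jade1L while the truncation does not, so expect unequal inputs even with MG-132. Jade1L from these cells also binds MORE beads weakly without Oct4. Divide bound partner by input partner, subtract the partner-only control's ratio from each sample's, and compare constructs at similar bait recovery and below saturation.

That calculation cannot rescue a construct that has already disappeared. Before the beads go in, add 20 µg/mL MG-132 alongside the usual cocktail to every lysate in the comparison, including controls.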